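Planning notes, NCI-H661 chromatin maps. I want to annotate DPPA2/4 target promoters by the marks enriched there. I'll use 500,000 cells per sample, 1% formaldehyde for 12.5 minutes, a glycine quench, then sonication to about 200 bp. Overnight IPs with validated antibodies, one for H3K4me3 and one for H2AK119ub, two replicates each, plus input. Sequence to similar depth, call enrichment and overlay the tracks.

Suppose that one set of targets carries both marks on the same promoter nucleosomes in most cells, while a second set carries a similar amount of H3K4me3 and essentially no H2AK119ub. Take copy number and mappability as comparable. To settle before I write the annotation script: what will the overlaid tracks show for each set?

My first question is whether overlapping tracks could mislead me. Separate bulk IPs average over cells and alleles, so marks on different chromosome copies can appear to coexist. For that to explain the overlap here, the marks would have to be largely segregated, yet I have stipulated that they share nucleosomes in most cells. It limits what I could infer from an unknown promoter, where I would need sequential ChIP on mononucleosomes, but it doesn't alter this prediction.

Could I miss the ubiquitin mark? H2AK119ub tends to form broad domains with lower fold enrichment than H3K4me3, so a narrow-peak caller could undercall it. Still, presence in most cells versus near absence is a large contrast, and ordinary fixation, 500,000 cells and validated antibodies should preserve it.

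I therefore expect the first set to show sharp H3K4me3 peaks around the transcription start sites, overlapping H2AK119ub enrichment that is probably broader and lower. The second set should show similar H3K4me3 peaks with H2AK119ub near background. I'll call each mark against input, use broad calling for H2AK119ub, scale the two marks separately, and label the promoters "H3K4me3 plus H2AK119ub" and "H3K4me3 only".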